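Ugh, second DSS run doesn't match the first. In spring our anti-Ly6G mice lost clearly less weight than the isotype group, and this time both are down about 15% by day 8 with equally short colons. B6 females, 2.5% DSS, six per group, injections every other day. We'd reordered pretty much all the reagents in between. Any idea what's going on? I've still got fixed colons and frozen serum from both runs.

My best bet is that depletion failed this time, since B6 mice often escape rat 1A8 within a week. In order, I'd check:

1. Did neutrophils return? Stain both runs' colons with H&E and for MPO, since injected antibody can mask Ly6G. If so, test serum for anti-rat IgG and switch to murinized 1A8.
2. Is the new DSS harsher? Worse isotype weights and histology than in spring would suggest so. Titrate it at 1.5 to 2.5%.
3. Did the clone or format change? Compare order records, because RB6-8C5 also depletes monocytes, while murinized 1A8 can raise them, possibly hiding protection. That's uncertain in colitis, so count monocytes in blood and colon if you use it.

If everything matches, suspect microbiota, cage effects or a chance result in spring. Repeat with ten per group, treatments mixed within cages, and blood neutrophil counts on days 3 and 7, gated without surface Ly6G.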